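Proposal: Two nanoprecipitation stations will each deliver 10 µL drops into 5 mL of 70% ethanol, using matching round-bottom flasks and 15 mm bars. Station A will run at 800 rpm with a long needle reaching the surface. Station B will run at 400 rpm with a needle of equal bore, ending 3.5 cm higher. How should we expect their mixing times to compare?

Review: These setups differ in delivery as well as agitation. Although a falling drop adds little energy, it probably places the feed inside the circulating liquid, sparing it a wait on top. Only B has that advantage, so predicting from rpm that it will take twice as long would underrate it.

Expect both to take a few seconds, with no secure winner. At these speeds, B's fall is worth about five- to eightfold, enough to offset the three- to fivefold gain from A's doubled stirring. This exchange fails at 200 rpm, where height brings no improvement. Please measure 0, 1.75 and 3.5 cm at each of 200, 400 and 800 rpm, using at least four filmed indicator drops, and specify every station by both height and speed.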